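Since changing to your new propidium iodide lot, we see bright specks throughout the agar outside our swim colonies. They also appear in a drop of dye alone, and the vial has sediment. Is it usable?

Don't use it as it stands for counts or viability measurements. Specks in the dye alone, together with sediment, point to particles in the vial, most likely precipitated propidium iodide. Insoluble debris is the next possibility, and microbial contamination is less likely.

You can tell these apart in about half an hour:

1. Warm the closed vial to about 37 °C for 10 to 15 minutes in the dark, then vortex or briefly sonicate it. If the sediment dissolves and a fresh drop is clear, it was precipitate, which can form in cold or concentrated stocks. Aqueous stocks are usually kept at about 1 mg/mL, so dilute yours if it is much stronger.

2. If sediment remains, examine it by phase contrast at high magnification. Angular or irregular pieces suggest crystals or debris. Uniform rods, cocci or budding cells suggest contamination, in which case discard the vial.

3. For crystals or debris, spin an aliquot at about 15,000 g for five minutes and take the supernatant, or use a 0.2 µm filter. This may lower the dye concentration, so treat it as a stopgap.

4. Test the treated dye at your usual dilution in buffer alone, on uninoculated agar, and on live and ethanol-killed cells, alongside the old lot if you have any. It is usable if the blanks are clean and the killed cells stain as brightly as before at the same settings. If specks return only on dilution, try fresh, filtered buffer.

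If the sediment won't dissolve or staining is weak, request a replacement from a different lot, quoting the lot number and including photographs of the vial and the dye-only drop. Wear gloves and dispose of the old stock as chemical waste, since it is a suspected mutagen.

For images already collected, don't score the outlying specks as dead or escaped cells. Particles will also lie within the colonies, so repeat any quantitative measurements.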